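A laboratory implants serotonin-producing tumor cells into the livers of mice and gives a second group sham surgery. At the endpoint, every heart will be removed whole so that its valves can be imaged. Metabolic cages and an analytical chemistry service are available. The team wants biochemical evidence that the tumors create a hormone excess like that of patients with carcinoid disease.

**1. What should the team measure?**

It should measure serotonin itself in urine. Collect each mouse's urine over its final 24 hours and freeze it promptly. After thawing, centrifuging and acidifying, quantify unconjugated serotonin by HPLC with electrochemical detection. Assay creatinine in the same sample, then compare ln[serotonin (nmol/L) ÷ creatinine (mmol/L)] with concurrent shams.

**2. Why not rely on the patient test or a blood sample?**

The patient marker, urinary 5-hydroxyindoleacetic acid (5-HIAA), can remain near sham levels while a mouse's right heart valves thicken. A working model could therefore be discarded. Peripheral blood may also miss the excess, probably because the lungs clear serotonin first, and right ventricular puncture endangers the valves.

**3. How should the team check its answer?**

It should plot each log ratio against tricuspid and pulmonary valve volumes and confirm that the left valves are spared. The evidence is narrow and laboratories report mixed results, so the team should pilot both analytes in its own model and keep 5-HIAA as a secondary readout.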